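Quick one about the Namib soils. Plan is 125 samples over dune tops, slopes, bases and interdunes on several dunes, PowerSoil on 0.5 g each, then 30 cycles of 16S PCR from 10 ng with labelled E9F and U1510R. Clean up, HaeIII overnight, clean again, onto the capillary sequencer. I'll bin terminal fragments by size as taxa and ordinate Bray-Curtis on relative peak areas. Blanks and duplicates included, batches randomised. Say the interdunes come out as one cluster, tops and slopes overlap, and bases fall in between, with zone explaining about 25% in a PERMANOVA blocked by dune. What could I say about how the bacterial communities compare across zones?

My first thought is that unrelated bacteria can share a HaeIII terminal fragment length, so each bin may pool several taxa. Would that error cancel between zones? Not exactly, since different organisms may fill the same bin in different places. But a given sequence yields the same fragment wherever it lives, so pooling mostly hides differences. To invent an interdune cluster, something would have to change the fingerprints systematically by zone, and shared lengths cannot do that to otherwise identical communities. They could, however, contribute to the overlap of tops and slopes.

I also wonder what differs besides the communities. Mobile dune sand probably yields less DNA than interdune soil, making reagent contaminants and lost minor peaks more influential. That would need to affect a substantial share of peak area to drive Bray-Curtis. With template fixed at 10 ng and batches randomised, I think that unlikely, provided the blanks are quiet and duplicates agree.

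Finally, I would consider whether sandy samples are simply more variable, because PERMANOVA responds to spread as well as position. I would report dispersion alongside it, but a separate interdune cluster with bases in between indicates a real shift in position, and blocking keeps differences among dunes from posing as zone effects.

Assuming the permutation test is significant, I would say that bacterial community composition differs across dune zones: interdunes are distinct, tops and slopes are similar at this fingerprint's resolution, and bases are intermediate, consistent with a habitat gradient. Zone accounts for about a quarter of the variation in the profiles, a substantial share for soil. I would call the bins operational taxa and stop short of naming organisms, estimating species richness or assigning an environmental cause, but the comparison across zones stands.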